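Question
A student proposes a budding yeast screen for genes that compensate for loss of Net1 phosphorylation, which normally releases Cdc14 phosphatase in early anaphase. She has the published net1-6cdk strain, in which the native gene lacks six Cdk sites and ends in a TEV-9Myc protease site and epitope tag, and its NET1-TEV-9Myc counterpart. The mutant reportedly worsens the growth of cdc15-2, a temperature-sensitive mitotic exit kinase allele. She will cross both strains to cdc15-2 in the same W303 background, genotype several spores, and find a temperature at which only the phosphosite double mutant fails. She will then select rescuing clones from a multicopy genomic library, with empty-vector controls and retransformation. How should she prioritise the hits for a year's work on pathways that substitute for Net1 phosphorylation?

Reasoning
Any ranking depends on what the double mutant is failing from. Background differences and stray mutations are reasonably covered by W303 and several spores, while empty vectors and retransformation cover rescue unrelated to the plasmid. None of these needs further work.

The tag appears covered too, since both strains carry it. However, that comparison shows only that the six substitutions matter in tagged Net1. Nine Myc repeats and a protease site add over a hundred residues to a scaffold that binds Cdc14 and organises other nucleolar functions. Suppose exit requires 50 units of activity and cdc15-2 supplies 80 at the chosen temperature. If the tag and the substitutions each cost 20, the tagged control lives and the tagged mutant dies, although an untagged mutant would live. These numbers are illustrative, and the tag's effect could have either sign or be absent. Still, tuning the temperature to a threshold magnifies small contributions, and every spore inherits the tag with the mutations. Library clones could then rescue by repairing a tag-dependent defect.

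The same threshold lets anything that adds a little exit activity win. From known yeast biology, CDC15, other mitotic exit network genes, CDC14 and SIC1 are plausible hits, as is NET1 itself. Strong growth would therefore say little about substitution. Discarding everything that also helps cdc15-2 alone would be wrong as well, since a real alternative route to Cdc14 release might do just that. The discriminating observation is whether early release returns without help from Cdc15.

She should first build untagged net1-6cdk at the native locus and compare it with untagged NET1 in cdc15-2 across temperatures, which costs weeks against a year. If the interaction persists, she should screen in that strain. If it disappears, the proposed selection is a poor basis for the project. Priority should then go to clones that restore early anaphase Cdc14 release in synchronised, untagged mutant cells at a temperature that fully inactivates Cdc15. Tag dependence is an unresolved risk, but it is fairly certain that rescue strength alone would rank the hits badly.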